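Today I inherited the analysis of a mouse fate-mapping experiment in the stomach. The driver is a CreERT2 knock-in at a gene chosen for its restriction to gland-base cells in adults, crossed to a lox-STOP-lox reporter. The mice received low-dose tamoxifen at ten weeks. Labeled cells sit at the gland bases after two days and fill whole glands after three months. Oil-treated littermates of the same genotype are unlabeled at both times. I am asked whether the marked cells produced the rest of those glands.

Could this label date from the embryo? With constitutive Cre, I would check expression stage by stage until after implantation. BCMA-Cre labels whole mice although its gene is specific to antibody-secreting cells in adults, apparently because of a 4- to 8-cell pulse.

But our recombinase was induced at ten weeks, and the uninduced carriers are blank. Embryonic recombination would have labeled them too. I can read the experiment normally: cells marked at the base gave rise to the labeled glands. Next I will count fully labeled glands per mouse.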